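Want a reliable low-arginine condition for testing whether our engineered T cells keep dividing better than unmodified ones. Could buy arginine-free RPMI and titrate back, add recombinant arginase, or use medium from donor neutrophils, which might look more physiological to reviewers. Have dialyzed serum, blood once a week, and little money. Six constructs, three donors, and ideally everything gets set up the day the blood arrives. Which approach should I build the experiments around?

Build around arginine-free RPMI with 10% dialyzed serum. It is cheap, reproducible and ready before the blood arrives. Neutrophil medium needs about two to three days of conditioning to become suppressive, and same-day or overnight medium can instead boost division despite containing arginase.

1. If you buy SILAC RPMI, restore lysine and any other omitted nutrients.
2. Pilot 0, 3, 10, 30, 100 and 1,000 micromolar arginine on unmodified cells, then keep a level that roughly halves division, plus zero and replete controls.
3. Wash cells in arginine-free medium, seed 50,000 per well to limit depletion, and stimulate with CD3/CD28. Read dye dilution and live counts on day four.
4. Normalize each construct to its own replete condition and compare with donor-matched, mock-engineered cells.

If engineering prevents same-day setup, freeze the cells and assay them together. For reviewers, confirm your best construct using recombinant arginase or, more variably, 72-hour neutrophil medium, with and without nor-NOHA from the start. Try 2.5 million neutrophils per mL in 150 micromolar arginine, and check depletion, since timing may vary.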